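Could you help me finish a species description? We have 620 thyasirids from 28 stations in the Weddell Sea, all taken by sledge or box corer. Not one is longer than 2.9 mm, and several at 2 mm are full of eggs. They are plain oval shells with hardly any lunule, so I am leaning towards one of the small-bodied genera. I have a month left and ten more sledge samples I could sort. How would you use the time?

I would spend it in museum collections. More sledge samples would skim the same layer again, and your cores cover very little seabed. Both could miss larger animals throughout the survey. Eggs show that yours can breed, but growth may continue, and a plain outline with a weak lunule also fits the young of a bigger species.

First, ask for Weddell Sea trawl material whose deck logs mention deep digging or a net full of mud. Go through all the larger thyasirids, even those already named.

Second, compare their larval shells with yours in size and sculpture, since these do not alter with growth. Use DNA if preservation allows.

Third, line up any matches by length, follow the outline, lunule, posterior sulcus and lobing of the lateral pouches, and choose the genus from the whole series.

If those hauls also stop near 2.9 mm, you can be far more confident. That could well happen, as many species are minute and my concern comes from scattered field observations. If no such hauls exist, write: "Largest shell seen 2.9 mm, eggs present at 2 mm. Bigger individuals may have been missed, and full-grown size and shape are not established."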